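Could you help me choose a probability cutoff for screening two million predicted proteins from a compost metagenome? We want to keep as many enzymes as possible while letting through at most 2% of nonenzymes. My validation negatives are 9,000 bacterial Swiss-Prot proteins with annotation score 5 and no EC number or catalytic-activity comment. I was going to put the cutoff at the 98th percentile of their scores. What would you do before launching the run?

Swiss-Prot entries lacking those two annotations can still be enzymes, since a score of 5 reflects only how much annotation exists. Such proteins tend to score high, so they could push your percentile upward and cost you real enzymes.

First, download current names, families, EC numbers, reactions, Gene Ontology terms, qualifiers and cautions for all 9,000. With model scores hidden, identify inhibitors, pseudoenzymes and noncatalytic subunits, whose names can mislead. Then label explicit catalytic annotations "enzyme", name or family hints "likely enzyme", recognized noncatalytic roles without catalytic evidence "nonenzyme", and the rest "uncertain". Read a sample of each.

Next, tabulate each grade's size, mean score and fraction above your proposed cutoff. If the enzyme grades crowd the upper tail, labels are probably driving your threshold.

Finally, recompute the 98th percentile for nonenzymes alone and for nonenzymes plus uncertain proteins. Clear nonenzymes may be unusually easy, so take the higher cutoff if your limit is firm. These grades rest on annotation and compost proteins may behave differently, so treat 2% as an estimate.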